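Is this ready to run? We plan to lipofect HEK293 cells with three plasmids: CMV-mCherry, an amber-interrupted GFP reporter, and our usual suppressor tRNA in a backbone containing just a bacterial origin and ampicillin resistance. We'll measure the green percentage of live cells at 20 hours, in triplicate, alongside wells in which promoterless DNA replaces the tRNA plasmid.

Leaky readthrough is the common concern, and your wells without tRNA already measure it.

You are also delivering a strongly expressed marker with the gene being assayed, and such genes can interfere when they share a DNA molecule. A Pol II cassette built into a suppressor plasmid, tandem or convergent, can reduce readthrough-positive cells severalfold, to under 2%, with marker counts and green brightness still looking healthy.

Your marker and reporter, however, travel on their own plasmids, and ampicillin resistance is a bacterial gene that adds no Pol II cassette beside the tRNA. This is already the recommended arrangement. Mix the three DNAs before adding the lipid, as usual, and run it as written.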